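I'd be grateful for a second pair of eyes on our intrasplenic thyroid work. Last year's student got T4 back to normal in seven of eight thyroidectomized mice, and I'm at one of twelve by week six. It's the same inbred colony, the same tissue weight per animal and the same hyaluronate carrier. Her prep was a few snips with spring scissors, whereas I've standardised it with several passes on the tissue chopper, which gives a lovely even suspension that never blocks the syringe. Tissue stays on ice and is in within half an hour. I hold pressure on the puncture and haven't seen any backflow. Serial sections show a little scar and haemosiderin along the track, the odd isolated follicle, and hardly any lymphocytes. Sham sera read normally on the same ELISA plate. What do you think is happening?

My best bet is the tissue chopper. A few snips leave fragments of intact follicles with their stroma and capillaries, which reconnect to the splenic circulation in about two days, so cutting too finely is probably a greater danger than central hypoxia. Several chopper passes rupture follicles and strip away that support, so the same weight contains far less tissue able to engraft, and pieces around 0.2 mm can vanish within a month. The odd isolated follicle with hardly any lymphocytes fits that well, and your other checks argue against rejection, backflow or the assay.

Go back to spring scissors and aim for pieces of about 0.7 mm, roughly three per mouse lobe, trimmed to size. Larger ones risk bleeding. Keep them wet and cold, and standardise by the number of cuts and a photograph against a scale. Use a 20 gauge needle, as soft pieces deform through its slightly narrower bore, or a fine cannula with a plunger. If mice bleed, try 0.5 mm pieces through a 23 gauge. Load them at the tip in minimal carrier, and flush afterwards into a dish to see what stayed behind.

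The second possibility is that the fine suspension leaves through the splenic vein, which would produce no visible backflow. Larger pieces and a slow injection of about 10 to 20 µL address that too. Less likely is a difference in placement or bleeding, so ask your predecessor, if you can, about her depth, volume and needle.

The size effect may not hold in every lab, so test it in yours. The quickest check is to fix some of each prep after it has passed through the needle and compare intact follicles on H&E. Then split one donor pool between snipped and chopped grafts at equal weight, with four to six mice each. Take an extra pair per group at day one, including the livers. An almost empty site suggests escape, whereas retained debris suggests damage. Follow T4 and TSH at two, four and six weeks, avoiding full thyroxine replacement because TSH drives graft growth.

If snipped tissue also fails, put the same fragments under the kidney capsule. Success there points to your splenic delivery, and gives you a usable alternative if you don't need portal drainage.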